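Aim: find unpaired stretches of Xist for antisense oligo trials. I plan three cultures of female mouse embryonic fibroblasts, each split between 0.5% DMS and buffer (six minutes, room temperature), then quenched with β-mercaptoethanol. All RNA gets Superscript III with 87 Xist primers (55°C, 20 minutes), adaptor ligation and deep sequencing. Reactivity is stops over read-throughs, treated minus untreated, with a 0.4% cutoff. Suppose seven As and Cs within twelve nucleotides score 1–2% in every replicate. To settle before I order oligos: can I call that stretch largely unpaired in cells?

Let's start with what makes a stop. DMS methylates the pairing faces of A and C when they are exposed, and reverse transcriptase halts one nucleotide short of the adduct. So seven reactive bases within twelve nucleotides would ordinarily mean a loop or linker.

But the enzyme also falls off at stable structures, breaks and natural modifications, so could we be seeing those? They occur in the buffer half of each culture too, with the same primers and enzyme, and we subtract them. To fool us, the leftover would have to reach 1–2%, favour the treated sample in all three cultures, and land on seven As and Cs. One very strong natural stop might leave such a residue, but a cluster like this is unlikely. We can glance at the untreated trace and the neighbouring Gs and Us, which should show little excess.

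Next, could DMS have reacted after lysis, when the RNA had lost its proteins? That would require appreciable reagent to survive, and we quench with thiol before extraction, so the signal should come from intact cells.

So yes, given good read coverage, we can call the stretch largely unpaired in cells, with scores 2.5 to 5 times our cutoff. That describes the average across Xist molecules, and the five remaining positions are inferred from their neighbours. We can order oligos centred on it, plus a couple shifted to either side, and let the trials show how well a full-length oligo binds.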